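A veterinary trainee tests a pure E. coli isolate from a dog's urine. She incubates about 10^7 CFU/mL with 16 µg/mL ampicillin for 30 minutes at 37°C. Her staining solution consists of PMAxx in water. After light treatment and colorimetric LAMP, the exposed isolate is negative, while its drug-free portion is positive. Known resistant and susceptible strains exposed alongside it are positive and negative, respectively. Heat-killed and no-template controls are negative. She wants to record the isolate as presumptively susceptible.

**1. When can a negative reaction after ampicillin be misleading, and does that apply here?**

It can mislead when PMAxx is combined with Gram-negative enhancer. That combination can abolish the signal from resistant cells that have been exposed to ampicillin, although live and heat-killed controls behave normally. Her solution holds only dye and water, so this cause is absent. Her exposed resistant strain also remains positive. She can interpret the lost signal in the ordinary way.

**2. How is the result obtained and checked?**

Following exposure, she adds PMAxx to 25 µM, keeps the tubes dark for 10 minutes, and illuminates them on ice for 10 minutes. She prepares template, runs LAMP and converts each absorbance to signal-to-noise:

(sample − blank)/(no-template control − blank).

A reaction is positive if it exceeds the no-template mean plus two standard deviations, with those values on the same scale. She checks the controls first and then the isolate. Its positive drug-free portion shows that the target amplifies, so the negative exposed portion indicates a response to ampicillin.

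For a qPCR cross-check, she calculates ΔCt = Ct with dye − Ct without dye. The exposed resistant strain should resemble live cells, and a susceptible isolate should show a larger shift.

**3. What should she record, and should she change anything?**

She should record "presumptively susceptible to ampicillin," as she intended, and keep her staining conditions. Both exposed reference strains stay in each run, and a failure of either would mean an indeterminate result, a repeat and confirmation by broth microdilution. The word "presumptively" remains until her laboratory has validated the assay against broth microdilution, because support for it is limited and occasional wrong calls occur even with suitable staining. Another antibiotic would need its own conditions. Tetracycline, for example, is expected to require the enhancer.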